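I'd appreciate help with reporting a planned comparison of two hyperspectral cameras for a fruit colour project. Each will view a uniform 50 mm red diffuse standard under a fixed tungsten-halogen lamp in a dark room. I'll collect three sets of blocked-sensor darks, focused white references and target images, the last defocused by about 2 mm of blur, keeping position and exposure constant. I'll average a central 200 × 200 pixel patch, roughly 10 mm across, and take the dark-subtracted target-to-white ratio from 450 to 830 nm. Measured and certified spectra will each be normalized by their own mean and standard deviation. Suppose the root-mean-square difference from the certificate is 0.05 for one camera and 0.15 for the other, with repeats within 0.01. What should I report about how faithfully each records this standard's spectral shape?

Your ratio cancels the lamp spectrum and detector response, and normalization removes any constant gain or offset, leaving spectral shape. Defocus could alter that shape if it mixed background light into the patch, but the patch lies about 20 mm inside the standard's edge, ten times the blur. Each pixel simply trades light with identical red neighbours.

Report that the first camera records this standard's shape more faithfully from 450 to 830 nm, with an RMS difference of 0.05 against 0.15. These errors are 5% and 15% of the spectrum's standard deviation, and the gap between them is about ten times the variation among your three repeats.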